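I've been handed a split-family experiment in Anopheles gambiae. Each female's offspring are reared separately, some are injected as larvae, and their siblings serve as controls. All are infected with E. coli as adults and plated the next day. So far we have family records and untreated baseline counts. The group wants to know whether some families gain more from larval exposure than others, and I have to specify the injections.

I can't rank families on a benefit that none of them receives. A single heat-killed batch would be conveniently uniform, but it will probably act like a sterile jab and leave me ranking noise. Live E. coli should remove over half the adult load, so that is my treatment.

I'll give early fourth instars about 34,000 live, tetracycline-sensitive cells in 69 nL, plating each inoculum so that dose drift doesn't masquerade as a family difference. Siblings get LB. Five-day-old adults get a resistant strain, and tetracycline plates at 24 hours keep larval leftovers out of my counts. I'll test family by treatment, allowing for sex and its interaction with treatment, across at least three independent rounds.

Broods are small, so pooled spare larvae will supply untreated, heat-killed and undegradable microsphere groups. The stimulus seems to need to last through pupation, but support is slim, and beads succeeding where dead cells fail would be my check. If unchallenged adults retain bacteria or extra hemocytes, I'm measuring variation in transstadial immune activation.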